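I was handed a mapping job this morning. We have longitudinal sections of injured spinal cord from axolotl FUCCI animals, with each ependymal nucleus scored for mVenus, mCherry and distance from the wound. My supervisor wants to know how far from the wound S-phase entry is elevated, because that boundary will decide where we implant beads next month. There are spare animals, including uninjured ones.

An axolotl FUCCI cell carries both colors twice per cycle, once at G1/S and once from G2 through mitosis, when mVenus has reappeared. If I plot double-positives against distance, a patch of cells nearing division will look like a patch entering S. I could draw the boundary there and misplace every bead. For now, that spreadsheet column becomes "G1/S or G2/M."

What distinguishes them is replication history. The late cells have copied their DNA, and the early ones have not detectably started. Neither would take up much EdU in the last hour of life, so I need labeling that reaches back to when the late cells were still in S.

I will therefore label injured and uninjured animals right up to fixation. G2 plus M takes around 9 hours here, so I will pilot 12, which must also prove too short for labeled daughters to reach G1/S again.

At the microscope, I will tally mitoses first by condensed chromatin. Among the rest, mVenus alone means G0/G1, and mCherry alone means S/G2. Both colors without EdU means G1/S, and both with EdU means G2/M. Blank nuclei stay unassigned, and finding many would send me looking for silencing or lost signal.

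I will trust the pulse if mitoses and most mCherry-only nuclei are labeled and mVenus-only nuclei are essentially clear. If mitoses lack label, I go longer. If many mVenus-only nuclei have it, I go shorter.

Within each distance bin, I will multiply the double-positive fraction by its EdU-negative share. Each bin needs its own share, since synchrony near the wound says nothing about distant tissue. The boundary goes where that product returns to the uninjured level.

Not every lab sees the same reporter behavior, so I should also track our cells live through one complete cycle.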